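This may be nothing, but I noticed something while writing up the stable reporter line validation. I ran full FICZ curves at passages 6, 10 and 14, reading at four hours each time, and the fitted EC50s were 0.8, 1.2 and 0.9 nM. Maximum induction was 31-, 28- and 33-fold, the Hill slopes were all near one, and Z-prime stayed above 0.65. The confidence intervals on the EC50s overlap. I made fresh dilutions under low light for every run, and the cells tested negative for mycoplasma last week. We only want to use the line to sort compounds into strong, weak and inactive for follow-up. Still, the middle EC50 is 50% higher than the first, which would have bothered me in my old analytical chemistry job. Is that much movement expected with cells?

Yes, that much movement is entirely normal with cells, and your line is performing well. EC50s commonly vary two- to threefold between independent runs, so 0.8 to 1.2 nM is tight. The confidence intervals overlap, there is no trend with passage, and both maximum induction and Z-prime are steady. I'd call it validated for sorting compounds into three categories.

For the write-up, give the three values and their geometric mean of 0.95 nM, and state that performance was stable from passages 6 to 14.

For the screen itself, I'd keep things simple:

- Freeze plenty of early vials and work within the passage range you've tested, using the same serum lot where possible.
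- Put vehicle and a maximal FICZ concentration on every plate, and express results as a percentage of that FICZ response.
- Run a FICZ curve each screening day, accepting an EC50 within about threefold of your mean and a plate Z-prime above 0.5.
- Set the category boundaries beforehand, and retest compounds that land near one, since those are the only calls this much variation could change.

Keep the four-hour read throughout, because FICZ is metabolised and its apparent potency falls with longer incubations. You don't need another validation run before starting.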